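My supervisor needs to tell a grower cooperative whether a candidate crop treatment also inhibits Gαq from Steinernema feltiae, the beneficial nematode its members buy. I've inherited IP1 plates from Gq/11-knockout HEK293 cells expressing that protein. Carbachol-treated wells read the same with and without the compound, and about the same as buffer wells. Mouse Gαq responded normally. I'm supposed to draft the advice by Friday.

I can't call this protein unaffected when there was no response to inhibit. Worm Gαq can remain silent with just RIC-8A or just extra M3 and still work with the pair, so I'll add both immediately: 2 µg RIC-8A and 0.6 µg M3 with 3 µg Gαq per 10 cm dish. Other groups' mixed findings mean I must confirm this myself, comparing the pair with each addition and with none, all against controls without Gαq. Compound testing and advice must wait for a repeatable, dose-dependent carbachol response above control.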